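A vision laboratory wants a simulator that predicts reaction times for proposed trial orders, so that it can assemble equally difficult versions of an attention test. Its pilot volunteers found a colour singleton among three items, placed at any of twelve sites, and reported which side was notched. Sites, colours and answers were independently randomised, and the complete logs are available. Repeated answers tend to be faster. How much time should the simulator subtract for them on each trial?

Suppose each response leaves a trace favouring its repetition. The response k trials ago helps if it matches the current one and hinders otherwise, so write R_k = +0.5 or −0.5. If a fraction λ survives each further trial, its weight is λ^(k−1). If its influence depends on the distance d_k between targets, multiply by g(d_k). Adding the traces gives a simple approximation:

H = Σ R_k × λ^(k−1) × g(d_k).

The simulator therefore depends on g. Consecutive trials reveal only the first term, and priming can look wholly position-specific there while older responses help at other positions. Choosing g from lag one could leave supposedly matched tests with unequal priming.

1. Before excluding trials, code R_k and d_k for eight lags. Code colour matches C_k like R_k, and let P_k indicate whether the current target's site then held a target, a distractor or nothing.

2. Regress reaction time on R_k, P_k, their interaction and C_k at all lags together, with effects varying by participant. Plot switch-minus-repeat benefits by lag and position category, with confidence intervals.

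3. Test the different-position benefit at lag one, its average over prespecified older lags, and their difference. Treat priming as strictly local only if both benefits exclude a meaningful size.

4. Replace the response terms with H. Fit complete transfer (g = 1), strict specificity (g = 1 at zero distance, otherwise 0) and graded transfer (g = exp(−d/σ)). Estimate λ, between zero and one, and σ by maximum likelihood per participant, and compare AIC.

5. Predict held-out blocks, where history's log-likelihood advantage may shrink by about half. Overlay predicted and observed lag profiles. Because H assumes one spatial shape at every lag, it may predict too much immediate transfer and too little later.

If those checks are satisfactory, add H times its fitted coefficient to the simulator's other terms. Delayed transfer has little evidence behind it and no settled mechanism, so take its size from the pilot logs.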